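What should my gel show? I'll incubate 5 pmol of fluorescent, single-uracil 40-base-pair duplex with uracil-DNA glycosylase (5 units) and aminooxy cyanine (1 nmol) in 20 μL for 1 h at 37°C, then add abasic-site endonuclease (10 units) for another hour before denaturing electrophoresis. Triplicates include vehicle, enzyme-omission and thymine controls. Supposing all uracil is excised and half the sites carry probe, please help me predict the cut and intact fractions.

Each reaction contains 0.25 μM duplex and 50 μM probe. Complete excision gives 5 pmol of abasic sites, of which 2.5 pmol are assumed to carry probe. The endonuclease cuts immediately 5′ to an unmodified site, whereas the oxime adduct is expected to resist incision. On a denaturing gel, the labelled strand therefore runs as a short fragment if its site was free and at about full length if it was protected.

Free probe remains during digestion, so it could conceivably inhibit the endonuclease and leave unmodified sites intact, imitating protection. The vehicle lane would not reveal this. However, ten units is a large excess: by a common unit definition, it can cut roughly 200 pmol in an hour, against the 2.5 pmol present. Nearly all activity would have to be lost before the endpoint changed. The aminooxy group targets aldehydes and ketones, on which this enzyme does not depend, and 50 μM dye cannot sequester the millimolar magnesium in a normal digestion buffer. Such severe inhibition is unlikely. Continued labelling during the second hour should also add little, because the excess enzyme should cut the remaining free sites within minutes.

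The complete reaction should therefore show about 50% cut and 50% intact, or roughly 2.5 pmol each, quantified using the DNA's own fluorescent label. The intact band may be slightly retarded and should carry the cyanine signal. The fragment's length depends on the uracil position and will be about 20 nucleotides if it is central. Vehicle with both enzymes should be almost entirely cut. The thymine and no-glycosylase controls should remain intact with essentially no cyanine signal. The no-endonuclease control should also remain essentially intact, with cyanine labelling where probe was included and at most a faint fragment from breakage of free abasic sites during handling.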